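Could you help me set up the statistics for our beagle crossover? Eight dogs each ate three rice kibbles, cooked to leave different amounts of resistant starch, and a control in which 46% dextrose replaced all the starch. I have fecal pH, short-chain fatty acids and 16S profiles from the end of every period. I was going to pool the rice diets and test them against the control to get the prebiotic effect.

Pull the stool scores before pooling anything. So much dextrose can give dogs diarrhea, probably by drawing water into the gut. That alone could raise pH, lower fatty acids and rearrange the bacteria, making rice look prebiotic. Labs report mixed results, so check whether your control dogs stayed near 3.5–4 on a scale from 1 (liquid) to 5 (hard). If they had diarrhea, name it as the likely explanation and compare just the tolerated kibbles with each other. Be prepared for little change in total acids or taxa, even between roughly 0.5% and 2% resistant starch.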